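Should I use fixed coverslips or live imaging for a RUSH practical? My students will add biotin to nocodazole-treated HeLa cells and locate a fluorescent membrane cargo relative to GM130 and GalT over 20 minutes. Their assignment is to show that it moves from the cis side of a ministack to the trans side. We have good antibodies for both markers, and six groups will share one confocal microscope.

Catch the cargo early, while it is still near GM130, because you need that starting position to show movement. Fixing at 5, 10, 15 and 20 minutes is a sensible first schedule. Stain both markers, correct for colour shifts between channels, and measure cargo position along the GM130-to-GalT axis in well-separated ministacks.

A chase this short causes trouble when someone uses it to name the exit compartment. In human-cell ministacks, cargo can seem to stop at GalT and still reach the trans-Golgi network later. Labs differ on that result, so anyone claiming bypass needs to check later times in their own cells.

Your students only have to show cis-to-trans movement. A shift from GM130 towards GalT establishes that wherever the cargo goes next, so the short course is enough. Live imaging would show it too, but would tie up the microscope for each group's entire chase. Use fixed coverslips, let the groups run their 20-minute courses in parallel, and image them in turn.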